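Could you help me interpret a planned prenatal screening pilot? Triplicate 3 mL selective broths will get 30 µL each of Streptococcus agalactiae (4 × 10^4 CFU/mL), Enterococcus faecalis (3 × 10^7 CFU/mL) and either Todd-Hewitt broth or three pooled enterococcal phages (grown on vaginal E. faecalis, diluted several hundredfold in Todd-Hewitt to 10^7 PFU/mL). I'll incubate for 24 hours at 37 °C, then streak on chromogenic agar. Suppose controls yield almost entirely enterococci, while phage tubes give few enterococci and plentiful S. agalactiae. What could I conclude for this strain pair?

Let's start with what is in each tube. Each addition is diluted about a hundredfold, giving roughly 400 streptococci and 3 × 10^5 enterococci per mL, with or without 10^5 PFU/mL of phage. Both arms start with the same 750-fold enterococcal excess and receive the same volume of Todd-Hewitt, so added nutrients and dilution of the selective agents cancel.

What doesn't cancel? The phage stock brings spent medium and enterococcal debris, possibly including bacteriocins. But we dilute it several hundredfold and then another hundredfold, leaving one part in tens of thousands. It would have to be extraordinarily potent to reverse the outcome of a 24-hour culture, whereas phages multiply on their host. Lysate carryover is therefore an unlikely explanation.

Next, do the plates read both arms equally? Crowded enterococci can hide streptococci on control plates, and phages carried on the loop may keep killing enterococci on the others. That limits what we can infer about densities in the broth. However, the phages have already had 24 hours to kill susceptible cells, and plentiful streptococci require real growth, since a 10 µL loop initially held only about four.

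We could conclude that, for this strain pair at this starting ratio, the phage mixture curbs E. faecalis overgrowth and improves recovery of S. agalactiae after selective enrichment. The streaks wouldn't tell us how much the enterococci had inhibited the streptococci rather than masked them, but either way the detection benefit is real and justifies testing more isolates and clinical swabs.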